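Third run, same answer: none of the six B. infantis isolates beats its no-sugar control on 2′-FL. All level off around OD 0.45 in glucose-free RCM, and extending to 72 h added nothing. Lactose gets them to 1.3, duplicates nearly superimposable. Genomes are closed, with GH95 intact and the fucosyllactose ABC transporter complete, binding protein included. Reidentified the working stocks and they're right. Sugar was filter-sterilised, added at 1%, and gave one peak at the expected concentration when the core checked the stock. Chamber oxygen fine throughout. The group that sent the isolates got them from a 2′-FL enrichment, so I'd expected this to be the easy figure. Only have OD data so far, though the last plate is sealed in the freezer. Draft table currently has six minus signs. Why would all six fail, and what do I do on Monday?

My best bet is the RCM, since six isolates with both GH95 and the complete transporter are unlikely to fail independently. RCM can hide 2′-FL use in Clostridium perfringens, though whether it does so in B. infantis needs testing, and the cause is uncertain. An OD of 0.45 means your RCM supplies appreciable other substrate, from its extracts and any starch. The cells may grow on that and stall without inducing 2′-FL use, especially after a glucose preculture. Lactose wouldn't reveal this because it has its own uptake routes, and close duplicates share the same bias. Less likely, the sugar is mislabelled, which one peak only excludes if it matched an independent standard.

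On Monday, set up a second medium alongside RCM. Use yeast-Casitone (YCFA without its fatty acids), and add the senders' exact medium or sugar-free MRS containing 0.05% cysteine if you can. Ask them for some of their sugar too. Preculture on lactose, wash, and give each medium lactose, no-sugar and uninoculated controls, both 2′-FL lots at 1% and B. infantis ATCC 15697. Follow growth for 48 hours, measure residual sugar, and passage twice on 2′-FL.

Also thaw the plate, spin it down and send the core supernatants from 2′-FL, no-sugar and uninoculated wells. Ask for 2′-FL, fucose, lactose, acetate and lactate. Untouched 2′-FL points to uptake or induction in that medium, whereas depletion with extra acid means OD is missing real use. Check pH too, as around 5 or below would suggest that background fermentation stopped growth.

If only the reference strain uses it across media, check transporter expression and whether the senders ever tested pure isolates, since enrichments also retain cross-feeders. Meanwhile, replace the minus signs with "undetermined (no growth above control in glucose-free RCM)". Score an isolate as a user if 2′-FL loss accompanies extra growth or acid in any medium, and name that medium.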